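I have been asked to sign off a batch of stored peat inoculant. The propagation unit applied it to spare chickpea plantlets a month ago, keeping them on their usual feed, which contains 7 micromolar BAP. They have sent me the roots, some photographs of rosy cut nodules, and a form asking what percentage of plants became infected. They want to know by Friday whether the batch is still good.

Signing from the photographs could mean passing a dead inoculant. A month on that much cytokinin can give chickpea pseudonodules with pink centres, and even peripheral bundles, with no rhizobia inside. I cannot call the pigment leghaemoglobin either, since in pseudonodules it is unidentified.

So I need to see infected cells, even in the rosiest specimens. I will section through the centres and use 0.05% toluidine blue at pH 4.4. A plant counts once I find a structure whose large central cells have dark purple contents. Purple walls are not enough. Before calling a plant negative, I will check several sections of each structure for nothing but smaller, unstained cells. Anything rotten goes down as unscorable.

I also need references: uninoculated plantlets on the BAP feed, plantlets given solvent and a trusted inoculant, and solvent-only plantlets to catch contamination. There is little evidence on how widely this pinkness occurs, and the first group will show whether our cultivar does it. Growing them takes about four weeks, so Friday's answer will be provisional, and it will cover infection only, leaving fixation untested.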